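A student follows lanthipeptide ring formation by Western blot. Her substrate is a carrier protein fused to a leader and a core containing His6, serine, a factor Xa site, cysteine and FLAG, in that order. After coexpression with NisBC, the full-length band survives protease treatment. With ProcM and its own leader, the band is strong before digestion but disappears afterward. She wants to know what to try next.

**Does this show that ProcM is inactive?**

No. Her tags belong to the substrate, and ProcM's tolerance of varied natural cores need not cover them.

**Which feature should she suspect first?**

She should suspect the highly charged FLAG next to the cysteine. Its acceptance by NisBC does not guarantee acceptance by another synthetase.

**What should she do before altering the ring?**

She should substitute the more neutral HA and blot both versions, digested and mock-digested, with and without ProcM. Rescue is not assured, but ProcM-dependent protection of only the HA version would implicate FLAG.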